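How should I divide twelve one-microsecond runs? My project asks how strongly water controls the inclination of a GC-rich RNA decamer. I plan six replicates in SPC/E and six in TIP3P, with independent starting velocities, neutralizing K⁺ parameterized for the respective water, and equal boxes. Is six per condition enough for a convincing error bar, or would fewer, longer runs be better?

Best answer: Before dividing the time, consider that two properties of your system always change together. Replication reduces random error, but it cannot distinguish causes that are paired in every replicate. You get an increasingly precise estimate of their sum.

Each of your SPC/E runs has one kind of potassium, and each TIP3P run has another. With a common parameter family, the SPC/E kind spends more time against the phosphates and in the major groove. Your error bar could be excellent while your estimate of water's influence is much too large.

Those ion parameters are the main source of the higher inclination in SPC/E. The evidence covers little beyond one duplex, so spend half your budget establishing the split. Run three replicates of each of four conditions: your two original setups, plus two diagnostic ones with the ion sets exchanged. Preserve box size and ion numbers.

A microsecond is a reasonable starting length. Expect reproducibility of roughly 0.2° over the central six pairs, against a total gap near 1°, but measure your own spread and extend the runs if it obscures the swaps. For every replicate, also count K⁺ within the first distance minimum, about 3.5 Å from RNA, because adding equal numbers doesn't make equal numbers bind. Credit water only with the gap that remains when the ion set is held fixed.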